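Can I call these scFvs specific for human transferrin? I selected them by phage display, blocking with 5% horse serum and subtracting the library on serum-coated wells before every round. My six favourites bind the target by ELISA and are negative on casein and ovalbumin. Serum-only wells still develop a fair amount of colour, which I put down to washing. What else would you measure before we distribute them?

Measure binding to purified horse transferrin first. Your blocker contains this close relative of your target, and the colour in the serum-only wells may come from clones that recognise it. Subtraction on serum does not guarantee their removal, even if serum is also present during panning. A surviving clone could bind both transferrins equally well and still pass your casein and ovalbumin controls, which only test stickiness.

Coat the two transferrins comparably, in the same iron-loading state, and use a protein-free blocker. Titrate each scFv on both. For roughly micromolar binders, use twofold steps from about 0.08 to 10 µM, extending downward if the signal saturates. Include an unselected scFv of the same framework, and test the unrelated proteins at the top concentration. Fit both curves with the same model and report the apparent Kd(horse)/Kd(human). A ratio near one means no discrimination, and any Kd above your range is approximate.

How often subtraction fails is poorly known, so check all six. If none is selective enough, change blocker, counter-select with purified horse transferrin and measure again.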